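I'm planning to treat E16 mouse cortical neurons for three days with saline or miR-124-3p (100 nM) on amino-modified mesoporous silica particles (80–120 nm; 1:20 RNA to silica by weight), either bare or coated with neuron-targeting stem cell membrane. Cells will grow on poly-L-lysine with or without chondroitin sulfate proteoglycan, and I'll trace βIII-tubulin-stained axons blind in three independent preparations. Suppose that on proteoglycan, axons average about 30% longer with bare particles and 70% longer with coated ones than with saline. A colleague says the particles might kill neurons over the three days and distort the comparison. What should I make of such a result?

Cell death could inflate mean axon length if it selectively removed poorly growing neurons. The exposure is modest, however: 100 nM RNA is roughly 0.7–1.4 μg/mL, depending on whether it is single-stranded or duplex, giving about 15–30 μg/mL silica. Amino-modified particles can be toxic, but extensive killing is unlikely at this level. If axon lengths vary with a standard deviation of about half their mean, a 30% gain through selection alone would require losing roughly the shortest 40%, and a 70% gain roughly the shortest 80%. Such losses would be obvious during tracing, and injured neurons usually grow shorter axons. Mild toxicity from bare particles could widen the gap between formulations, but would show as poorer growth on poly-L-lysine alone. Counting neurons in the existing images would settle the point.

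A separate question is attribution. Saline does not distinguish the RNA from its carrier, and stem cell membrane might support some growth itself. Improved miR-124 delivery is a plausible explanation, but claiming it specifically would require scrambled RNA on both particle types. This limits the mechanistic claim without affecting the comparison of treatments.

The result should be taken as evidence that both miR-124 formulations improve axon growth on inhibitory proteoglycan, with coated particles giving axons about 30% longer than bare ones. Neuronal death is an unlikely explanation. The cultures without proteoglycan will show whether the benefit reflects specific relief of inhibition or a general increase in growth.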